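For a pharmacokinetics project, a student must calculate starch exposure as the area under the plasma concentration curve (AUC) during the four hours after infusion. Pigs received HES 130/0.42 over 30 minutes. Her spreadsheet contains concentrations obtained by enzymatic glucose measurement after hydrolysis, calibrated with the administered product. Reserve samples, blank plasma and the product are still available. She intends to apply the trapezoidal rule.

**Will the spreadsheet give the right AUC?**

No, it will probably be around a fifth low. Enzymatic detection misses substituted glucose, and substitution rises in circulating HES, mostly before infusion ends. Total-glucose results should be roughly 15–30% higher across the entire interval, including its first point.

**How should she obtain the AUC?**

She should take reserves and product standards through hot alkali digestion, ethanol precipitation, acid hydrolysis and neutralization, then run both enzymatic and o-toluidine assays. Using only the o-toluidine HES concentrations, she sums (C₁ + C₂) × (t₂ − t₁)/2 over successive intervals. A borrowed correction factor is unsafe because the evidence covers just one product in pigs.

**Can the first sample serve as her agreement control?**

It cannot, because its polymer has already changed. She needs ice-cold blank plasma spiked with product and processed immediately. She should also calculate substitution as one minus the ratio of unsubstituted to total glucose, confirm about 0.42 in the product, and assess the initial jump separately from later movement.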